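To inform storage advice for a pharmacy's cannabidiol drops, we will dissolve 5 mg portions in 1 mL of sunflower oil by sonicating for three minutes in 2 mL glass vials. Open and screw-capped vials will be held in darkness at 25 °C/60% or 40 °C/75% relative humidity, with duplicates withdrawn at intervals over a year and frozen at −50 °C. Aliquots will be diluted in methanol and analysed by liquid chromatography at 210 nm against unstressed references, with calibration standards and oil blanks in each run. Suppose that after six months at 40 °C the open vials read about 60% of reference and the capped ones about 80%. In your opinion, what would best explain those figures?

Let's start with what the cap changes. Both sets are equally warm and dark, so the extra loss in open vials points to exchange with the air. Cannabidiol has an oxidisable resorcinol ring, and ordinary sunflower oil is rich in linoleate. Over months at 40 °C, we expect the oil to use up its tocopherols and generate peroxyl radicals that attack the drug. Humidity also differs, but little water dissolves in oil, and cannabidiol has no readily hydrolysed group.

Could evaporation of the oil distort the comparison? We would need a volume change of tens of percent to rival these figures, and triglycerides are essentially involatile at 40 °C. Oxygen uptake and escaping aldehydes might shift the mass by a few percent at most. Losing oil would also raise the open-vial readings, so we can dismiss that explanation.

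Should a cap have stopped oxidation altogether? A millilitre of headspace holds roughly 9 µmol of oxygen, while a 20% loss is about 3 µmol of our 16 µmol of cannabidiol. The oil will take much of that oxygen, but some more is already dissolved and some may pass the closure over six months. Substantial loss in capped vials is therefore reasonable, though slower reactions that need no oxygen could contribute.

Our best explanation is real, mainly oxidative degradation of cannabidiol, accelerated by warmth and probably promoted by the oxidising oil. Open vials lose about 40% because their oxygen is continually replenished, while capping restricts the supply and holds the loss to about 20%. We would advise keeping the drops tightly closed, with little headspace and away from heat, and use the 25 °C series to judge room-temperature storage.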